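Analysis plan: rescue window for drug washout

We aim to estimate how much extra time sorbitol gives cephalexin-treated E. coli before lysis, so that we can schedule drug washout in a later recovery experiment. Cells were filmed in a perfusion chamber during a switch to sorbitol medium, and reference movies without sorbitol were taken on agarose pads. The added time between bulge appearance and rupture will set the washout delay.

The baseline will be a new perfusion run without sorbitol, matched for chamber, flow rate, drug and medium switch. Even gentle flow can detach bulges, which stop growing and persist, so subtracting pad lifetimes could overstate the rescue window.

Detachment, defined by a gap or independent movement, will count as an outcome competing with rupture. We will report its frequency per condition and lifetimes with and without detached bulges, scheduling washout from the parent cells' fates. Because detachment's contribution is uncertain, we will check whether long-lived bulges stop enlarging after separation.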